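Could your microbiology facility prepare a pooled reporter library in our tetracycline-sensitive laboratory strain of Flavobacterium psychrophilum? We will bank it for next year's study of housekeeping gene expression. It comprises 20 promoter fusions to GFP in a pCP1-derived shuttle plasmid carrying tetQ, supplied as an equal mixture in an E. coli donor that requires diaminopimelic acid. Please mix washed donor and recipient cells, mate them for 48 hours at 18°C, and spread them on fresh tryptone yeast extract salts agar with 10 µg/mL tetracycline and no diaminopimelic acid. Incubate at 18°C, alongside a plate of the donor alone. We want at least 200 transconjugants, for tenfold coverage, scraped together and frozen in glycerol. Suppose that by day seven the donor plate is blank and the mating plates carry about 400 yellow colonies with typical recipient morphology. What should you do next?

Four hundred independent transconjugants would be ample. With 20 equally represented fusions, even 200 leave less than a 0.1% chance of missing any. Unequal transfer and sibling colonies weaken that estimate, but growth at 18°C is slow and there is a twofold margin. Donor contamination is also well excluded, since the donor plate is blank, diaminopimelic acid is absent and the colonies are yellow.

Those observations identify the colonies as Flavobacterium, but the evidence that they carry a plasmid rests entirely on the tetracycline. The donor plate cannot test that selection, because the donor would fail to grow there even without antibiotic. No plate shows what the recipient does alone.

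Could plasmid-free recipients have formed colonies? The strain is sensitive, the agar is fresh, and single mutations giving strong tetracycline resistance are uncommon. However, the salts in this medium supply magnesium and calcium, which bind tetracycline and reduce its activity. The drug also decays over a week, particularly in light, and it arrests cells without necessarily killing them. A dense mating mixture therefore leaves many living recipients on the plate, and a small, less susceptible fraction could grow late. Such colonies would have exactly the morphology described.

Most of the colonies may well be genuine, but an error would be costly. If only 40 were transconjugants, two or three fusions would be missing on average. Reviving the pool under selection could remove plasmid-free cells but could not restore those fusions, and the loss would emerge a year later. Fluorescence alone would not settle the matter, since weak promoters may give little signal.

The facility should pick about 24 colonies at random, then scrape and freeze the pool as provisional stock. The picks should be restreaked on fresh selective agar beside the untreated recipient, and the regrowth tested by PCR for the plasmid, since donor DNA on the original plates could give false positives. If nearly all are positive, the bank can be released with good confidence that it exceeds 200 transconjugants.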